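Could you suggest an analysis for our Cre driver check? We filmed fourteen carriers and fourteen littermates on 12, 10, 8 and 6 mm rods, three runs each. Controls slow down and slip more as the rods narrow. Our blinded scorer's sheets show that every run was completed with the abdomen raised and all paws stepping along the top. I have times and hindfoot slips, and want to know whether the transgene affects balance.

Go ahead with times and slips. These can mislead when impaired mice crawl at about walking speed, but your sheets show that every run was walked, even on rods that challenge controls. Further scoring of style would add little.

Average each mouse's three runs per rod, then compare genotypes with diameter as a repeated measure, reporting differences and confidence intervals. Labs disagree about which sizes are most sensitive, so inspect all four in your data. If both measures are similar throughout, report that you detected no beam impairment.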